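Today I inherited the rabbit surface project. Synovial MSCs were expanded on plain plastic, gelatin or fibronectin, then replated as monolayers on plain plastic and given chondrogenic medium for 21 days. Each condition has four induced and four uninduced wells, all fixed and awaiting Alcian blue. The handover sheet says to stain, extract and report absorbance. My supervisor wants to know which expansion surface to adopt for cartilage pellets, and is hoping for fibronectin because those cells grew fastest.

What the pellets need is cells that lay down matrix around themselves. An extract would combine that matrix with any dye held in the cells, and a condition with nothing but blue cells could come out on top. Correcting for cell number would not separate the two. Nor would my controls rescue the reading if the cells only become stainable on induction. I have to see where the colour sits before I measure it.

I will stain at pH 1, ask a colleague to code the wells, and photograph preset positions with the 10× and 20× objectives. Each position needs a brightfield image for the dye and a phase contrast image for the outlines. No extraction solution goes on until that is done.

Then I will call each field unstained, intracellular, extracellular or mixed. If I see blue silhouettes on a clear background, that is intracellular, however deep the shade. If the blue bridges neighbouring cells and carries on past them, it is matrix. Thick heaps are ambiguous, so I will log them as unresolved unless matrix is visible at the fringe.

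For each surface, my score is the fraction of induced fields with matrix, mixed fields included, minus the same fraction in uninduced wells. A surface qualifies only if that excess recurs across wells, and differences within their spread are ties. Fibronectin gets no bonus for growth. Should virtually all the stain be extracellular in all three conditions, I can extract as originally planned.

I am borrowing from qualitative equine evidence, and this score has not been validated for rabbits or anything else. Before we switch surfaces, I will grow pellets for 28 days from the leader and, space allowing, one rejected condition. I will look for safranin O staining and type II collagen protein, along with unwanted type I collagen and mineralisation.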